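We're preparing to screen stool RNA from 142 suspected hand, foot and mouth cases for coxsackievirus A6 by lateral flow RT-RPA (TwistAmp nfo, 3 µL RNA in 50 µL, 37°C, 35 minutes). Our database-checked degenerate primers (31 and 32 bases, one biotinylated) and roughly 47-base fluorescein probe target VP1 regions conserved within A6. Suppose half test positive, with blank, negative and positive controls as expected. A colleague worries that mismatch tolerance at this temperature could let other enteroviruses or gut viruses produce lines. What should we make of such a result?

Let's start with what makes a line: one product carrying both biotin and fluorescein. Recombinase-driven priming does tolerate several mismatches. However, another virus must amplify with our primers and also pair with a 47-base probe well enough for Nfo to cut and unblock it. VP1 differs between enterovirus types by roughly 25% or more, suggesting about eight mismatches per primer and a dozen in the probe. Degeneracy narrows that gap slightly, but with database-checked sites, a match at all three is unlikely. Unrelated gut viruses are further away still.

What else could join the labels? The polymerase could extend primer–probe dimers, or Nfo could cut a probe paired with a primer, but either would also produce lines in our blanks. So would crowding agent or proteins making the gold conjugate stick to the membrane. Magnesium starts these side reactions in controls too. Reverse transcriptase can copy background RNA, but that cDNA faces the same sequence requirements. Residual stool inhibitors, extraction ethanol or free biotin would weaken lines, and extraction and dilution leave little of them.

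Finally, we open tubes to load strips, which can spread amplicon. Contamination sufficient to explain about 71 positives would hardly spare negatives handled alongside them.

We should therefore read the result as A6 RNA in about half the cases, which is quite plausible for a major cause of this disease. Mismatch tolerance is unlikely to explain it. Sequencing VP1 from a handful of positives would give our colleague direct confirmation.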